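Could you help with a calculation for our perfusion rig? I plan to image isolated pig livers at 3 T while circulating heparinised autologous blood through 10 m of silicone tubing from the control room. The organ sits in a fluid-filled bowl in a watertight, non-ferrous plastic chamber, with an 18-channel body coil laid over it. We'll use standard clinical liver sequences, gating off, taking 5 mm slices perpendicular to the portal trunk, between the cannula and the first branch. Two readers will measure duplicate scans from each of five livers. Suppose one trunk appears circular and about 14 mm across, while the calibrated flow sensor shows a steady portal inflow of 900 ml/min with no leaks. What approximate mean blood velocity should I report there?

Mean velocity is volume flow divided by the cross-sectional area of the lumen. Your slices lie between the cannula and the first branch, and there are no leaks, so all the measured portal inflow passes through that section. They are also perpendicular to the trunk, so the circular outline represents its true cross-section.

The only input that comes from the images is the diameter, which makes it worth considering whether the chamber between coil and liver could obscure the vessel's edge. That would take a conductive shield, a large field distortion or a very wide gap. Ordinary plastic is essentially transparent to the radiofrequency signal and disturbs the field little, while the surrounding fluid reduces air–tissue boundaries. A few centimetres of extra distance costs some signal, but a body coil routinely images the portal vein through a patient's abdominal wall. At a typical in-plane resolution of roughly 1 to 1.5 mm, your trunk will span about 9 to 14 pixels and be readily measurable.

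A radius of 0.70 cm gives an area of π × 0.70², or 1.54 cm². The flow of 900 ml/min is 15 cm³/s, so the velocity is 15 ÷ 1.54, or 9.7 cm/s. A 1 mm error in diameter would shift this by roughly 15%, so a rounded figure is appropriate.

Report a mean portal velocity of approximately 10 cm/s.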